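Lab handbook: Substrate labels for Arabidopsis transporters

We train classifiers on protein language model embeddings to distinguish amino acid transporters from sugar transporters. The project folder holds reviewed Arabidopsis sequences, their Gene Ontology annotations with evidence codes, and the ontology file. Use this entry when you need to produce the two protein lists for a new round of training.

The customary recipe takes all is_a descendants of a term and filters by evidence code, but that filter cannot detect a wrong link between terms. In release 2025-03-16, such a link makes glutamate-gated ion channels (GO:0004970) count as amino acid transporters (GO:0015171).

1. Export each root and its descendants with definitions and directly annotated proteins. Record the release, because links change.
2. Read every term that supplies proteins, asking whether the substrate itself crosses the membrane. This step matters most, because binding or gating does not qualify.
3. Follow any misfit back to the bad link, then remove the misplaced term with its descendants, since they inherit the mistake. Remove the GO:0004970 branch if it appears.
4. Select proteins by direct annotation to the surviving terms. This avoids inherited errors and preserves proteins with independent, valid support.
5. Count proteins by family. Glutamate receptor-like channels should be absent and amino acid permeases present. Good accuracy cannot replace this check, because a model can score well on wrong labels.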